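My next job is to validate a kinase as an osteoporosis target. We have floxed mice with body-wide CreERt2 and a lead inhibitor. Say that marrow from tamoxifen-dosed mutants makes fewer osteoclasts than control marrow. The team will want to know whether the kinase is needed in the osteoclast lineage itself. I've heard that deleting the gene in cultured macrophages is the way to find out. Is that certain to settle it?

No, it depends on which answer I get. Deletion in culture tests the macrophage stage onward. If it reproduces the reduction, I have good support for an intrinsic role. If it doesn't, the mutant animal's environment might have altered the precursors, or the kinase might act within earlier progenitors, and I couldn't choose between those. I still need the experiment, since knockout marrow alone could overstate the kinase's importance during differentiation.

I'll grow macrophages from Cre-positive and Cre-negative mice that have never seen tamoxifen. Each preparation gets three days of 300 nM 4-hydroxytamoxifen or vehicle, then three days of fresh medium, always with M-CSF. After confirming loss, I'll add RANKL and judge each deletion route against its own treated Cre-negative control. I'll also put our inhibitor on deleted cells, because any suppression that persists there cannot require this kinase.

If both routes reduce osteoclast formation, I'll tell the team that an intrinsic role is supported. If only deletion in the mouse does, I'll report no detectable role from macrophages onward and propose mixed marrow chimeras or an early-acting, lineage-restricted Cre.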